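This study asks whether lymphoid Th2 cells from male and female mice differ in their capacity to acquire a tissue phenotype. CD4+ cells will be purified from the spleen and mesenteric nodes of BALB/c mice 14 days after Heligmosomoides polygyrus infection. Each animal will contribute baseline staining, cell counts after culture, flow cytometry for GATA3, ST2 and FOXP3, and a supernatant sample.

**The primary condition will exclude T cell receptor stimulation.** Total CD4+ cells will spend five days in uncoated 12-well plates (1.2 mL, 0.5 million/mL) in complete RPMI with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Infection has already primed them, making IL-4 and anti-IFN-γ dispensable. Conventional activation with anti-CD3/CD28 would reduce both the proportion and the count of ST2+ cells despite IL-33, so a comparison under those conditions could reflect sensitivity to suppression.

**The endpoint will be absolute yield.** We will multiply viable cells per well by their GATA3+ST2+FOXP3− fraction and compare the sexes with the mouse as the unit, adjusting for baseline Th2 frequency.

**Every mouse will supply its own controls.** These will receive IL-2 alone or anti-CD3/CD28. Secreted amphiregulin, higher CCR8 and some KLRG1 expression will support identity in the primary condition.

**Further analyses will be exploratory.** Any wells supplemented for yield will receive both IL-25 and TSLP at 25 ng/mL each, because either alone is ineffective. We will not infer tissue residence from these markers.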